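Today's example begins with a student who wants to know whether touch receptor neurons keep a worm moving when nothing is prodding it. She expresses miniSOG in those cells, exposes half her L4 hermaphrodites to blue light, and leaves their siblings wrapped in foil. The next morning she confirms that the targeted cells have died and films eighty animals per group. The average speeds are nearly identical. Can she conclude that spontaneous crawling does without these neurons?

Not yet. Expressing miniSOG in touch neurons can impair crawling even in darkness, so her groups may agree because both are defective. Labs differ on this, so she must check her strain. She should track dark carriers beside background-matched, transgene-free worms, using undisturbed hermaphrodites on food, where the slowing shows best. Then she subtracts noncarrier speed from carrier speed and calculates a confidence interval. If the carriers are already slow, her null cannot show that the neurons are dispensable, however many worms she films or dead cells she counts.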